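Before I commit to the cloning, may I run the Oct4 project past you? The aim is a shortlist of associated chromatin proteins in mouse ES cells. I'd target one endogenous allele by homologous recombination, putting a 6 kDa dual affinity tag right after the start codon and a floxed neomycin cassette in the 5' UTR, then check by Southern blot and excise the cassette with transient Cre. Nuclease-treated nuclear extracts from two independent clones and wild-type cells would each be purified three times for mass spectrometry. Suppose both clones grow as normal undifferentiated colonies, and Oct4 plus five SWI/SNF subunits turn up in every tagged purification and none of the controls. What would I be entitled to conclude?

Let's start with what we leave in the genome. G418 selection and Cre can stress cells or favour odd clones, but both are gone before harvest, and two independent clones make a shared accident unlikely. The tag and one loxP site remain. That site can form a hairpin in the 5' UTR and, in one orientation, supplies upstream ATGs, so we could get less Oct4 from this allele. Would that distort the partners? ES cells tend to differentiate when total Oct4 falls below roughly half or rises substantially, and ours look normal, retain an untouched allele and yield the bait every time. A modest reduction would mainly cost us weak partners. It would hardly manufacture five subunits of one complex.

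Next come the extraction and purification. Salt and detergent can strip partners away, which again shortens our list. Resins, antibodies and tubes collect sticky nuclear proteins, but wild-type extract meets the same surfaces and yields no SWI/SNF. The tag itself is absent from that control, although a small affinity tag selectively capturing this complex is much less likely than Oct4 doing so.

Finally, the nuclease cuts exposed nucleic acid but can spare short stretches protected by protein. Oct4 and SWI/SNF could therefore share a nucleosome-sized fragment. That might account for some recovery, and it limits claims about direct contact, but such close neighbours still belong on a list of associated chromatin proteins.

We would be entitled to conclude that SWI/SNF reproducibly and specifically co-purifies with tagged Oct4 expressed from its own locus, making it a strong shortlist candidate. We would not have shown direct binding, a functional requirement or that missing proteins are non-partners. Go ahead with the cloning, using the ATG-free loxP orientation. Reciprocal immunoprecipitation of untagged Oct4 with a subunit such as Brg1 is the natural follow-up.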